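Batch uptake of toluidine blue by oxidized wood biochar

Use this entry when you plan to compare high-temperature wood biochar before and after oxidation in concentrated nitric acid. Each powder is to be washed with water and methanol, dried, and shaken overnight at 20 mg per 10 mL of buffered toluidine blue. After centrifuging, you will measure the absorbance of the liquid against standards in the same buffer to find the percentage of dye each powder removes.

1. Shake each powder overnight in dye-free buffer at the same dose, centrifuge, and confirm the pH. Nitric-treated biochar can brown the liquid despite washing, and our bet is that its surface breaks down.
2. Add a known concentration of dye to part of this solid-free liquid, keeping the rest as a blank. With the powder gone, a wrong reading reveals interference.
3. Scan that mixture, a test supernatant and dye in buffer, subtracting the appropriate blanks. This step matters most. The band can move roughly 35 nm to the red, and a displaced band of the same height reads low at the usual wavelength, exaggerating uptake. We suspect binding to released material, leached ions or drifting pH.
4. Require all measurable bands to match in position and shape, and the added dye to read correctly. Subtraction removes brown background, which understates uptake, but leaves an altered band altered.
5. For passing powders, report 100 × (ci − cf)/ci from the initial and blank-corrected final concentrations. For failures, our first try would be chromatography validated by spike recovery. Leave their absorbance-based percentages and ranks out of the report.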